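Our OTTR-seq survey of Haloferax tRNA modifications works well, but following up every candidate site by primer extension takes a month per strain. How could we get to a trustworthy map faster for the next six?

I'd stop validating every site. Use your finished strain as a calibration set, sequence the next six together, and reserve primer extension for surprises. Most modifications should be conserved across Haloferax, and primer extension often just repeats the evidence that something disturbs a reverse transcriptase.

Grow three cultures per strain under matched conditions, include the finished strain as a batch control, and aim for a few million tRNA reads per library. Map each strain to its own mature tRNAs and use standard tRNA numbering. Set thresholds from your previously confirmed and rejected candidates before looking at the new data. Do this by reference base, since unmodified G and C often exceed 5% mismatch. A reasonable start is 100 reads, adjusted p < 0.05 against that base's background, and mismatch above 10% for G/C or 5% for A/U in every replicate. Keep weaker significant sites as moderate-confidence candidates.

Then sort the calls:

- Accept sites whose position and mismatch pattern agree with a validated site or the published H. volcanii map, such as m2,2G26, m1G37 and m1I57. Label their chemistry as inferred by homology.
- Set aside calls explained by genomic variants, read ends or reads from a related tRNA.
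- Follow up new high-confidence positions, clear losses at good coverage, and anything your conclusions depend on. Test one representative per recurring pattern, plus a few accepted calls to check your rules.

Run those follow-ups as one batch, with primers against conserved regions so they serve several strains. For an important new site, deleting the suspected enzyme in H. volcanii and resequencing tests all its targets at once. Ask around for existing mutants first. If chemical identity matters more, use oligonucleotide LC-MS, while nucleoside LC-MS gives a cheaper inventory without positions. If you still have too many borderline calls, sequence unmodified transcripts of those tRNAs to measure the background.

I'd budget six to eight weeks for all six, excluding new knockouts. Freeze spare RNA from every prep so follow-ups use the same material, and distinguish "no signal" from "insufficient coverage" in the map. Neither means unmodified, since pseudouridine, m5C and archaeosine are largely invisible to this assay.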